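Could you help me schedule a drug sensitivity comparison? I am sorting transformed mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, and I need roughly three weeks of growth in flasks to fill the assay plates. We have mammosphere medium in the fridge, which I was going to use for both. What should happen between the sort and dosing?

Change the expansion medium. In serum-free mammosphere medium, attached stem-like cells yield epithelial CD44-low/CD24-high offspring within a fortnight, and the non-stem fraction dies. Instead, keep both attached in DMEM:F12 (1:1) containing 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Both phenotypes can last around a month this way, which covers your schedule. Not every lab sees the same behaviour, so first try both media for 14 days on your fractions, then stain for CD44 and CD24 weekly and at dosing.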